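To learn what a gene does in fly muscle, physiologists switch it on with a driver called Gal4. Yet the driver alone can shrink responses to packets of neurotransmitter, for unknown reasons. Comparison with wild-type larvae blames the gene for this.

Similarly, lipid-protein disks that deliver a signaling protein to mouse blood progenitors can increase cell numbers even when empty, again without explanation. Comparison with buffer gives the cargo credit for its carrier's work.

In both, the control removes a whole package when only one component is in question.

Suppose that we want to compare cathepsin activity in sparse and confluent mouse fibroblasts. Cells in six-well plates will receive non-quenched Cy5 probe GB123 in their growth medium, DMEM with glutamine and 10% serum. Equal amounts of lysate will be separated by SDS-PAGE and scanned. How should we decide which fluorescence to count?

The probe is also a package. Its reactive warhead corresponds to the gene or cargo, and its dye and scaffold to the driver or disk. Counting everything absent from untreated cells risks overestimating activity.

Where the excess appears has to be learned. These probes label serum albumin without needing a warhead, and the association survives SDS-PAGE by an unknown mechanism. Expect a strong band near 66 kDa with both GB123 and its inactive amide analog GB125, but a weak one with quenched GB119.

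Unlike extra cell growth, this contribution can be separated by size. Pretreat for one hour with 50 µM JPM-OEt inhibitor or 0.1% DMSO, then add 1 µM GB123 or GB125 for four hours. Measure each band at roughly 24–35 kDa separately, accepting it only if it is inhibitor-sensitive and missing with GB125.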